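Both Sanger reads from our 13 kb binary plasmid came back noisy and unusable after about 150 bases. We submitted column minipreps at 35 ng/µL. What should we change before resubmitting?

My best bet is too little template. At 35 ng/µL, a 13 kb plasmid supplies about a quarter as many molecules as a 3 kb plasmid would, so the signal soon sinks into the background. Aim for 100 to 200 ng/µL, or roughly 1 µg per reaction, following your facility's large plasmid instructions.

Many binary vectors are low copy, so prep 10 mL of culture with doubled lysis and neutralisation volumes, or do a midiprep. Use an E. coli strain such as DH5α, since Agrobacterium preps sequence poorly. Include the optional wash, spin the column dry to remove ethanol, and elute in 30 µL of water warmed to 60 °C. Check the concentration by Qubit or gel, because NanoDrop often overestimates dilute preps.

Look at the raw traces first. Weak, fading peaks fit low template or salt carryover. Strong peaks that become double at one position suggest mixed clones or slippage after a homopolymer, so restreak or read from the other side. An abrupt drop suggests a hairpin or GC-rich stretch, which calls for the facility's difficult template protocol.

If you only need the insert, amplify it with a proofreading polymerase and sequence the cleaned product. Otherwise, whole plasmid nanopore sequencing is inexpensive, checks the backbone too, and often accepts the concentration you already have.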